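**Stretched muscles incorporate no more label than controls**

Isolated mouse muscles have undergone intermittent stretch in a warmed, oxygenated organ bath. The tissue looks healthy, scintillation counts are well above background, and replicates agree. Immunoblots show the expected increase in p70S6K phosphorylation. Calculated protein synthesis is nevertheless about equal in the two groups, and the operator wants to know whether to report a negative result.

**Likely cause:** Check what filled the bath. Krebs-Henseleit buffer is adequate for stretch signaling but can obscure the accompanying rise in translation, despite added glucose and 1× MEM amino acids. Successful immunoblots do not exclude this fault.

**Remedy:**

1. Postpone both the conclusion and any additional replicates.
2. Substitute high-glucose DMEM (25 mM) at every incubation stage. Use the whole formulation, as no individual nutrient is known to account for its benefit.
3. Maintain 37 °C and 95% O₂/5% CO₂, with fresh medium every 30 minutes.
4. Allow 30 minutes to equilibrate, then stretch intermittently at 15% for 90 minutes. Include ³H-phenylalanine (10 µCi/mL, 2.7 mM total phenylalanine) for the last 30.
5. Divide protein-bound cpm/mg by the product of medium cpm/nmol and labeling hours.
6. Rerun the signaling controls in the new medium.

**Confirmation:** The fault is fixed when a pilot shows greater incorporation with stretch than at rest. Base subsequent replication on that gain and its scatter.

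**Limits:** Support comes from one laboratory's mouse EDL work. Verify other muscles and stimuli separately.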